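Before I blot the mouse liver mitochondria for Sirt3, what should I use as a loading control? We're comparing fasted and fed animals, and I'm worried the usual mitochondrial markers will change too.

Use total protein staining, which avoids relying on any one marker staying constant. Load about 20 µg per lane, image the membrane with Ponceau S or a fluorescent stain before blocking, and normalize Sirt3 to the whole lane. Run 5 to 40 µg of pooled sample first to check that both signals are linear.

If you also want a conventional band, VDAC is reasonable, though it runs close to mature Sirt3 (about 28 kDa). HSP60 is better separated and, being in the matrix like Sirt3, also reflects leakage during isolation. Check either against total protein in both groups, and avoid fasting-responsive enzymes such as HMGCS2 and CPT1A.

Prepare fed and fasted samples side by side, and probe for calnexin and catalase, since unequal ER or peroxisome contamination would skew total protein.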